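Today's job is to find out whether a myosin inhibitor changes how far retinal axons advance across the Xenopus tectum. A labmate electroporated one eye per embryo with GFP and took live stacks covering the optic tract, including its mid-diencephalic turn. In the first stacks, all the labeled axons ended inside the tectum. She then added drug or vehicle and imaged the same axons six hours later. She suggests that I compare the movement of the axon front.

The labeled axons were already in the tectum when the drug went in. That matters because I would distrust a front measurement if treatment had begun before they reached the turn. In that design, many axons in a filled tract can stop at the choice point while the others carry the front forward, and I would compare widths at and beyond the bend to catch it. Here, every axon being scored passed that point untreated, so the drug cannot have held any of them there.

Her suggestion is the right one. I'll code the files, align each pair of stacks on anatomical landmarks, and measure from the anterior tectal border to the labeled front along the same axis at both times. Subtracting the first distance from the second gives the advance, with retraction kept as a negative value. Each embryo contributes one number. I'll compare drug with vehicle, allowing for clutch, and report the difference with a confidence interval as an effect on advance within the tectum.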